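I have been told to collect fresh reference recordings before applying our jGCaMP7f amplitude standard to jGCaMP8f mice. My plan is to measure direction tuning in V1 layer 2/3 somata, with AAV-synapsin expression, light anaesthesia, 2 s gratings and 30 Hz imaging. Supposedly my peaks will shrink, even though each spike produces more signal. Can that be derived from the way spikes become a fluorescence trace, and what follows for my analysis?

Your peaks will be smaller, at roughly 0.4 times the 7f value at the 75th percentile across all cells. In the same preparation, 8m gives peaks similar to 7f and 8s gives larger ones, although all three have larger single-spike responses. The cause is unsettled, but a simple model shows two candidates.

Let each spike add a signal of height a that decays with time constant τ. During sustained firing at rate r, the signals sum to a mean level of a × r × τ. The indicator's nonlinearity then transforms this sum. Single-spike size is thus only one factor, and the slower, more nonlinear 7f may build larger signals during trains. In that case, faster scanning would recover little.

Next, the microscope samples the trace every 33 ms. A sample taken a time d after a peak retains a fraction exp(−d/τ), so brief 8f peaks may be missed. Against this explanation, 8m decays about as quickly after a grating and gives larger peaks.

Either way, the recorded peak depends on the indicator, the firing that the stimulus evokes and the sampling. A benchmark must therefore be checked with all three matched.

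1. Record 8f controls with your gratings at 30 Hz.
2. Keep baseline, neuropil correction and cell inclusion consistent with the old standard.
3. Take each cell's peak at its preferred direction and calculate the standard's summary.
4. Where the values disagree, first try rescaling the standard by the 8f/7f ratio measured under these conditions.
5. Identify responsive cells by one-way ANOVA at P < 0.01 for increased fluorescence, which gives similar fractions with both indicators.

To test sampling, record at about 120 Hz and compare peaks with those from every fourth frame, treating blanks identically because noise inflates maxima. A substantial drop beyond the noise effect makes faster imaging worth trying, while little change means sampling is not the main cause.

For your tuning experiment, judge each mouse against the 30 Hz 8f controls.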